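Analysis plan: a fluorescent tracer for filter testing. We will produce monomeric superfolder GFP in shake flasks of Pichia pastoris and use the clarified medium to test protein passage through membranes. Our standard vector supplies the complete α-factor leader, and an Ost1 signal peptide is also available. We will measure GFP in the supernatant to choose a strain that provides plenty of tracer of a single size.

Three leaders will be evaluated: Ost1 alone, Ost1 followed by the α-factor pro region, and the complete α-factor leader. Screening only the standard vector would overlook the stronger candidates, since both Ost1 designs outperform it for this GFP in Pichia. In wild-type Saccharomyces cerevisiae, adding the pro region to Ost1 lowers secretion, but in our host either design is suitable. Because laboratories do not all find the same order, selection will rest on our own cultures.

We will grow three clones per leader, matched for copy number so that gene dosage is not mistaken for a leader effect. Cells and medium will be immunoblotted. The primary outcome will be secreted product of the expected size per volume of culture. Larger, incompletely processed species will not count, since they could pass through the membranes differently.

No Vps10 modification is planned, as very little of this GFP accumulates in Pichia vacuoles.

The leader with the highest primary outcome will supply the tracer. In a tie, we will take Ost1 alone, which requires no Kex2 or Ste13 processing.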